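Preparation can manufacture molecules that are later mistaken for what was there, or what was wanted.

In crystallography, a kinase is supplied to phosphorylate a peptide linked to a binding protein. It probably also phosphorylates the linker, which can bind backwards and be mistaken for the peptide in a coarse map.

In sulfamide synthesis, prolonged heating with base couples two amino esters but can also scramble their configurations, probably by briefly removing protons. Pure starting materials then yield isomers that a mass measurement cannot tell apart.

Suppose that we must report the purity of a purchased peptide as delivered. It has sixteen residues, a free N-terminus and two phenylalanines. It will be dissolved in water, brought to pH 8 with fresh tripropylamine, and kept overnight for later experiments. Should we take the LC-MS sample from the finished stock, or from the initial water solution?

One choice puts a reagent between delivery and measurement, giving new forms a chance to arise.

| Case | Treatment | Vulnerable site | Misleading form |
|---|---|---|---|
| Crystal | Kinase | Linker serine | Bound linker |
| Coupling | Hot base | Stereocentre | Extra isomer |
| Peptide | Tripropylamine | N-terminus | Heavier peptide |

The finished stock could understate purity, with the supplier taking the blame.

Sample the water solution. Fresh tripropylamine can contain propionaldehyde, which adds 40.031 Da to N-termini, although the yield from simple pH adjustment may be low. To protect the stock too, first treat the base with 7–9 mol% n-propylamine for 20 minutes at room temperature. If the later experiments involve amine-reactive labels, choose another base.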